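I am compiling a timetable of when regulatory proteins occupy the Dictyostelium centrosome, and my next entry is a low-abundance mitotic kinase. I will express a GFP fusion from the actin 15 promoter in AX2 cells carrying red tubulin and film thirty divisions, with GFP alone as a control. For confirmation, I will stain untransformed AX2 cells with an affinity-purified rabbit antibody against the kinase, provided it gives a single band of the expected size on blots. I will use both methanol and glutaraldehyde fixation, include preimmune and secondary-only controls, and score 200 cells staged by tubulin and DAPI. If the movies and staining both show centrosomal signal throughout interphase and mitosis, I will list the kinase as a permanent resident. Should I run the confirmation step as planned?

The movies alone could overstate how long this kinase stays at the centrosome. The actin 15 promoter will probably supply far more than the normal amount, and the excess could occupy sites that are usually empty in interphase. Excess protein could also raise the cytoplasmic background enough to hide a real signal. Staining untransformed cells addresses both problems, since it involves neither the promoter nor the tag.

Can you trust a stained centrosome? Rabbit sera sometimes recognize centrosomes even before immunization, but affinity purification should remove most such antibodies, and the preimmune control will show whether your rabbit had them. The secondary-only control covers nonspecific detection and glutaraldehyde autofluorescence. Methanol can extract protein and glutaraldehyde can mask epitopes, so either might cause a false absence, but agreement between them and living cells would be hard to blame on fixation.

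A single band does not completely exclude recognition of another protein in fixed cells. Suppose that other protein were part of the centrosome's permanent structure, and similar enough in size to share the band. It would stain at every stage, under both fixations, while the preimmune and secondary-only controls stayed clean. Meanwhile, excess fusion could occupy the centrosome all through interphase. A kinase that really visits for a few minutes would then pass both of your tests. The errors have separate causes, but they point the same way, and low abundance makes each more plausible. Whether either occurs here is unknown, and scoring more cells would not tell you.

The confirmation needs to identify the kinase genetically while keeping its normal expression, so I would change it. Insert mNeonGreen just before the stop codon of the native gene and film that strain with red tubulin, timing any appearance and disappearance against microtubule breakdown and anaphase. A weak signal calls for a tandem tag, since a stronger promoter would bring back the original problem. Check the integration by PCR and compare mitotic duration with the parent. List the kinase as permanent only if this strain shows it at the centrosome throughout the cycle.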